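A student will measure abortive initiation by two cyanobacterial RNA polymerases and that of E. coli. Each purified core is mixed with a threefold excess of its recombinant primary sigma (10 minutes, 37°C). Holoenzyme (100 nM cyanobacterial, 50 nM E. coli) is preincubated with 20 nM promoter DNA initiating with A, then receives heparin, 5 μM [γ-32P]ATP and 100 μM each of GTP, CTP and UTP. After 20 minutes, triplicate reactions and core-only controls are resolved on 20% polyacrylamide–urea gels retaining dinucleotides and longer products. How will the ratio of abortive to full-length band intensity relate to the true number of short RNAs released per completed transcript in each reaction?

The label is on the γ-phosphate of ATP, which survives only in the initiating nucleotide's 5′ triphosphate. ATP added internally loses it as pyrophosphate. Every RNA started at this A therefore has the same chance of being labelled, whatever its length or sequence, and no length correction is needed.

The low ATP concentration could slow initiation or encourage abortive release where another A is required. That would change the RNAs actually made, however, and the gel would still count them faithfully. Likewise, differing holoenzyme concentrations can change the total signal without biasing the count within a lane. Dinucleotides are retained, so the shortest products are included, and core-only controls identify sigma-independent background.

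The summed, background-corrected abortive intensity divided by the full-length intensity therefore directly estimates the number of short RNAs released per completed transcript, for all three polymerases under these conditions. With exposure in the linear range, a ratio of 20 means about 20 abortive RNAs per full-length RNA.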